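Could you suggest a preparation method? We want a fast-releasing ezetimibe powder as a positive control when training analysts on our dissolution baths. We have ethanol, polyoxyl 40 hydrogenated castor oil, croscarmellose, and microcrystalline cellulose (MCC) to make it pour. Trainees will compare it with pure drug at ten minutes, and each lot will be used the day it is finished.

Recrystallisation in storage is the usual fear with such powders, but yours won't be stored. Think instead about when the pouring aid goes in. A supposedly passive ingredient, once wetted and dried with the others, helps determine what sort of particle forms. The same ingredient list can then yield quite different rates.

If you knead your MCC with the drug solution, the control may barely outrun pure ezetimibe, and trainees would blame their technique. Checking that it is highly soluble and mostly amorphous wouldn't protect you, because slow material can be both.

Drying with MCC can push release above or below that of a dry blend, and nobody knows why labs get different answers. For ezetimibe I would add it last, which can give around twice the early release. Dissolve one part drug and half a part of the castor oil surfactant in minimal ethanol, and knead into 2.5 parts croscarmellose. After a day at 40 °C, sieve to 0.3–0.85 mm and blend with ten parts MCC. Before calling it a positive control, test it against both a dry blend and the same recipe dried with MCC, using the same sieves.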